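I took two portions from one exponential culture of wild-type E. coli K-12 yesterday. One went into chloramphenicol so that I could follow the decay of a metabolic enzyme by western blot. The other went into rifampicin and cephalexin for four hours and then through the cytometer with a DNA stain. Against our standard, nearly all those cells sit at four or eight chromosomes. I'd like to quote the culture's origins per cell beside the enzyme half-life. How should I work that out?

Peaks like yours form when cells stop initiating and dividing but complete the replication already under way, so each origin becomes one chromosome. That correspondence can slip if the measured cells were arrested with chloramphenicol, which allows extra initiations after translation has ceased. The count is then only an upper bound, however clean it looks. Accounts of this effect are mixed, and you could check it with parallel drug treatments if you ever changed protocols.

Your chloramphenicol went only into the western blot portion. The cytometry portion had rifampicin and cephalexin, the preferred pair, so the standard reading applies.

Gate on single cells and find the fraction in each peak. Confirm that little signal lies between peaks, as expected once forks have finished. If that is unclear, check by qPCR that the origin-to-terminus ratio is near one. Then add four times the four-chromosome fraction to eight times the eight-chromosome fraction, including any minor peaks in the same way. Quote that total, unadjusted, as mean origins per cell when you divided the culture.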